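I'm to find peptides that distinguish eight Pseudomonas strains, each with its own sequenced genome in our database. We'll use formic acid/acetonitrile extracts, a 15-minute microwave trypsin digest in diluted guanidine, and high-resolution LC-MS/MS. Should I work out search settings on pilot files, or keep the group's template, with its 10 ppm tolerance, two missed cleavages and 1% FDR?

Most people would worry about strain variants missing from the database, but all eight genomes are there. I'm more concerned that the template decides what a valid answer looks like before examining any. Rules drawn from tidy examples consistently reject the untidy true ones. In single-cell sequencing, requiring every read from a chromosome to support a deletion throws out real deletions, because misalignment makes some reads look normal.

My untidy cases are peptides with three or more uncut sites. They would never be scored, so I could declare two strains indistinguishable while their distinguishing spectra sat in the files.

Pilot files it is. Such quick digests can consist mostly of heavily miscleaved peptides, and moving from two missed cleavages to five typically multiplies peptide identifications by about 2.4. The template's output can't show me those omissions, so I'll plot raw precursor masses, unidentified ones included. I'll raise the mass ceiling to about 6,000 Da, extend length and charge to suit, and sweep from two to five at 1% FDR, further if gains continue. All eight strains then get the smallest limit near where counts level off.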